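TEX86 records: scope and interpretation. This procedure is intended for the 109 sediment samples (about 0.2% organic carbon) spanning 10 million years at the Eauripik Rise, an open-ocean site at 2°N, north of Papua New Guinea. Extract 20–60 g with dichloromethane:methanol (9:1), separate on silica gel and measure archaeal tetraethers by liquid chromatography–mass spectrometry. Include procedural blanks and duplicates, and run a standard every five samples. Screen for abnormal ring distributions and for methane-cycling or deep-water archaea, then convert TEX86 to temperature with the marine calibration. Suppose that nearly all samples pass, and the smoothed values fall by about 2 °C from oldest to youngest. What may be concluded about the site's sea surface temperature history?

I start with where the lipids are made. Marine archaea produce them in the upper ocean, partly below the mixed layer, so a change in export depth could imitate surface cooling. The screen addresses a substantial deep contribution, and nearly all samples pass. Some shallow subsurface influence may remain, but that is an ordinary uncertainty of the proxy, partly absorbed by its calibration.

Next I ask what joins them on the way down. New Guinea's rivers carry soil tetraethers, and no soil index is specified. A 2 °C change corresponds to roughly 0.03–0.05 in TEX86. If tropical soil material differed from the marine signal by about 0.1, its share of the relevant lipids would have to change by some 30–50 percentage points to create the whole trend. That is implausible on an open-ocean rise hundreds of kilometres offshore. Most river material settles near the margin, soils are relatively poor in these isoprenoid lipids, and so large an admixture would tend to disturb the ring distributions. Measuring branched tetraethers for the BIT index is a cheap confirmation, but I would not expect it to overturn the result.

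Then I follow the lipids through burial and the laboratory. At 0.2% organic carbon, much of the original material has been oxidized, but TEX86 is a ratio of very similar molecules that degrade, extract and elute much alike. Losses mainly reduce peak size, which the 20–60 g samples compensate for. The index also still has room to respond at warm-pool temperatures.

I would conclude that the sea surface at this site most likely cooled by about 2 °C over the past 10 million years, so it was modestly warmer in the late Miocene than recently. I would report that with the calibration uncertainty, trusting the direction and approximate size of the change more than the absolute temperatures.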